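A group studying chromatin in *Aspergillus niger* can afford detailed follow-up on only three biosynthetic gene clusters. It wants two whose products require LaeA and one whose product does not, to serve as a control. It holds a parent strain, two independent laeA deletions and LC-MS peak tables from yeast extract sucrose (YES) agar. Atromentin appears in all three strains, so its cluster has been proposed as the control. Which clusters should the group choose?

The choice depends on classifying the products correctly, so begin with what generates a peak.

As a bookkeeping model, write the parent's peak area on medium m as P(m) = B(m) + L(m). Here B is production that continues without LaeA, and L is LaeA's net contribution. A deletion yields D(m) = B(m), giving the ratio

R(m) = D(m)/P(m) = B(m)/[B(m) + L(m)].

Choosing the most productive medium maximizes P, but dependence is visible only when B is a small share of P. For atromentin, asperrubrol and JBIR86, B is substantial on YES, for unknown reasons, and negligible on Czapek yeast autolysate (CYA) agar. The proposed control can therefore require LaeA. Since CYA retains most of the parent's products, the procedure follows.

1. Make CYA with 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar per liter.
2. Incubate replicates of every strain for seven days at 25 °C without light.
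3. Extract three plugs per plate using ethyl acetate, dichloromethane and methanol. Dry, reconstitute in methanol and run LC-MS.
4. Calculate R separately for CYA and YES. Values near zero indicate a requirement, values near one indicate dispensability on that medium, and large values indicate a gain. When P is undetectable, a mutant peak is a gain, while no peak leaves the compound untested.
5. Require agreement between the deletions. Measure pH and retest candidates with it controlled, since LaeA loss weakens acidification.
6. Choose two targets with known clusters and R near zero on CYA. Choose a control with R near one on both agars, preferably also on a leaner medium.

Grow the chromatin samples on CYA as well, because the classification is conditional on it. The pattern is established in only one lineage, so let the group's own ratios decide.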